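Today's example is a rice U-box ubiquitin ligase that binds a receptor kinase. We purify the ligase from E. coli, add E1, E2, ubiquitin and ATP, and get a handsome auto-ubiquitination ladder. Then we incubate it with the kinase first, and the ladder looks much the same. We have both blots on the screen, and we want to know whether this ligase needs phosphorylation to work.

Notice where the ligase was made. E. coli has Ser/Thr kinases, so even a protein with no kinase domain may arrive phosphorylated and switched on. How often this happens is unknown, so check yours. Keep some as purified, treat some with lambda phosphatase beside a mock, remove the phosphatase, and give part of the stripped protein your kinase and ATP. Compare phospho-signal and activity at equal ligase amounts. If both fall and then return, phosphorylation probably promotes activity. Call it dispensable in this assay only if activity survives verified stripping.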